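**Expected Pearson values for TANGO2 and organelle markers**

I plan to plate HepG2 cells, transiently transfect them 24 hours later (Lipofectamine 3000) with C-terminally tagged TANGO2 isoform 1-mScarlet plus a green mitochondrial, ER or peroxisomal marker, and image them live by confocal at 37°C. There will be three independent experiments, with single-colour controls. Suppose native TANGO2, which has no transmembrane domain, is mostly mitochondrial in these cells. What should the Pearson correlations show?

Pearson's coefficient measures how closely two intensities rise and fall together across pixels. A mostly mitochondrial protein will be bright where the mitochondrial marker is bright, while any cytosolic pool will weaken the match. The ER runs throughout the cytoplasm and lies close to mitochondria, so some positive correlation is expected even without ER targeting. Peroxisomes are small, scattered puncta that should match little of the TANGO2 pattern.

Transient transfection gives a wide range of expression, so could excess protein end up somewhere misleading? To change the ranking, it would have to accumulate on ER or peroxisomes more than on mitochondria across most of the imaged cells. Overexpressed membrane proteins can back up in the ER, but TANGO2 has no transmembrane domain to lodge there. If its mitochondrial binding sites filled up, the surplus would most likely stay diffuse in the cytosol. That would lower the mitochondrial coefficient in the brightest cells without reproducing another organelle's pattern. All three marker groups also receive the same construct, so expression differences are unlikely to reverse the order. The usual choice of moderately bright cells with unsaturated pixels is sufficient.

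Your single-colour controls will check for bleed-through. Calculate the coefficient within each cell's cytoplasm, since including empty background inflates it, and summarise the values by independent experiment.

You should see the highest correlation with the mitochondrial marker, roughly 0.6 to 0.8, a clearly lower one with the ER, roughly 0.2 to 0.4, and a low one with peroxisomes, roughly 0 to 0.2. The exact values will depend on the optics and the cytosolic pool, but mitochondria should come first in all three experiments.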